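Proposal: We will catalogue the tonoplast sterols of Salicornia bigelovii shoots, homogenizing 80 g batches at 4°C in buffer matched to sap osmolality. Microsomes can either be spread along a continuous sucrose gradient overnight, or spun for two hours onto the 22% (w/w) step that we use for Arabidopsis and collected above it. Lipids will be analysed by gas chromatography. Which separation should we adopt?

Review: Osmotic shock is the obvious concern with so salty a tissue, but your matched buffer covers that. My concern is that the quicker option selects material by a number established in another species. Such numbers carry their source's properties with them, and make the new subject seem more like the old one than it is. CT software that corrects iodine measurements for body size, for instance, overcorrects calcium, whose signal ratio changes less with size.

Your step assumes that Salicornia tonoplast, like that of Arabidopsis, floats on sucrose of 1.09 g/mL. Anything denser sinks, so you could publish the sterols of a light minority as those of the whole membrane.

Tonoplast is not always the lightest membrane, and in these shoots it bands at an estimated 1.11–1.13 g/mL, or 26–31% sucrose. Choose the continuous gradient, running 20–45% sucrose at 100,000 × g for about 14 hours at 4°C. Measure twelve fractions by refractometry, blot for V-ATPase and contaminant markers, and extract lipids from the tonoplast peak. Later batches can use steps bracketing its measured density.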